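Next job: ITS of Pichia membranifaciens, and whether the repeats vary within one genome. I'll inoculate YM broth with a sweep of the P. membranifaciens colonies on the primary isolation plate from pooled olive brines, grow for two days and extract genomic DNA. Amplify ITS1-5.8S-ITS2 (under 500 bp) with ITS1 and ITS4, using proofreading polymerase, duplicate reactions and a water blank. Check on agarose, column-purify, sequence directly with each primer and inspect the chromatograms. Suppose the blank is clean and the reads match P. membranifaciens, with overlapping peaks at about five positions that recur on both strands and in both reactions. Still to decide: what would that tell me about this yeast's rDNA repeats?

Direct Sanger sequencing superimposes every ITS copy in the extract, whichever cell it came from. Double peaks on both strands and in both reactions, with a clean blank, mean real sequence variants are present. They do not show whether those variants share a genome.

Could they come from different strains? Here, easily. A sweep of a primary plate from pooled brines combines many independent colonies, and P. membranifaciens strains can differ at a few ITS positions. Two strains, each with uniform repeats, could give exactly this trace. Cloning the amplicons would separate the variants without identifying their cells of origin.

So the result would show ITS variation in the culture, and nothing definite about repeats within one genome.

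Change the inoculum: pick several well-separated colonies, restreak each twice, then grow, extract and sequence each separately. Clean traces that differ between isolates would mean a strain mixture. Double peaks that persist in a purified isolate and its single-colony subclones would support variation within one genome, either among repeats or between homologous arrays.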